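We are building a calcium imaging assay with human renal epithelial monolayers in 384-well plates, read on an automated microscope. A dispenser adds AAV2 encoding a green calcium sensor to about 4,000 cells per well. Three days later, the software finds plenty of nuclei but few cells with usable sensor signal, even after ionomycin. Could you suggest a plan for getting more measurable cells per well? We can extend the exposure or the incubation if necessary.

Try the sensor in AAV6 before altering your imaging schedule. Added to medium, this capsid can reach a large majority of human renal epithelial cells, whereas AAV2 tends to miss most of them. Longer exposures cannot reveal a sensor that was never delivered, and a monolayer has no interior for vector to penetrate.

First, devote part of a plate to matched GFP vectors in AAV6 and AAV2, plus wells without vector. Confirm the cell count and dispense 100,000 vector genomes (vg) per cell. Your 4,000 cells require 4 × 10^8 vg, which is 4 µL of a dilution at 1 × 10^11 vg/mL.

Next, image at 72 hours with fixed settings. Set the threshold from the untreated wells and divide positive live cells by all live cells. This check matters because the evidence for the ranking covers few kidney culture systems.

Finally, put the sensor in the better capsid and run a dilution series, since GFP coverage may overstate usable sensor signal. Adopt the smallest dose that supplies enough responding cells while leaving viability and injury markers unchanged.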